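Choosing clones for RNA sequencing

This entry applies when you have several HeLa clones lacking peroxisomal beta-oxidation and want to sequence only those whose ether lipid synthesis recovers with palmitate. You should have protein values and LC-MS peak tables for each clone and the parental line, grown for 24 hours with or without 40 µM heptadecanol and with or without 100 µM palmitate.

1. Keep phosphatidylethanolamine (PE) and phosphatidylcholine (PC) in separate columns. This matters most, because palmitate can restore a clone's ether PE almost completely without moving its ether PC. Selecting on PC would discard responsive clones, and a total would shrink their fold recovery.
2. Extract PE(O-39:7) and PC(O-37:4). Confirm that they are abundant and increase with labeling time, so that they reflect synthesis.
3. Divide each area by that of its class standard, PE(14:0/14:0) or PC(14:0/14:0), multiply by the standard amount, and divide by mg protein. Use arbitrary units, since species differ in response.
4. Subtract the matched value without heptadecanol to remove background.
5. Shortlist clones whose own PE marker rises with palmitate. Compare the level reached with both parental conditions to see how complete recovery is.
6. Record PC as secondary information, because palmitate markedly lowers its labeling even in parental cells.
7. Before submitting RNA, verify that other labeled ether PE species agree. The class difference has been characterized under few conditions, and one peak could mislead you.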